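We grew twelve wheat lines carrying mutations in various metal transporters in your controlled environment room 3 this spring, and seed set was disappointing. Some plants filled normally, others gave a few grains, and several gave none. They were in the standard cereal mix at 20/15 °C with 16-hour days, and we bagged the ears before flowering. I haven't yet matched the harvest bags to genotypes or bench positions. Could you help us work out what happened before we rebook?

Yes. Start by matching bags to genotypes and bench positions, scoring grains per ear, because those settings suit wheat and the pattern should separate the causes.

1. If failure follows genotype, my first guess, suspect mutant sterility. Stain pollen, cross with wild type both ways, and maintain affected lines as heterozygotes. If any lack all MTP1 copies, even ordinary compost zinc can sterilise both sexes, so try root-washed seedlings in sand and perlite with 0.005 micromolar zinc in the feed.
2. If it follows position or flowering date, suspect heat or missed watering around booting. Ask for room 3's logs and randomise positions next time.
3. If it is scattered and includes controls, suspect hot or damp bags. Use breathable ones and leave some ears uncovered.

Keep the empty ears, since tiny, unopened anthers suggest male sterility, whereas shrivelled grains indicate failure after fertilisation. If nothing stands out, rebook a small trial with wild-type siblings first.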